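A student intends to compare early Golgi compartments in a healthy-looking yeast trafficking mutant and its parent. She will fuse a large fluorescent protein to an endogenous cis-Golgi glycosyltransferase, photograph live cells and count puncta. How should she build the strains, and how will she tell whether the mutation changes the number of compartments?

**Which transformations should she do first?**

She should tag her candidate and a tolerant locus, such as SEC7, in parent and mutant simultaneously. Healthy growth does not guarantee a usable marker. Cells lacking Ecm9 grow normally, yet Anp1 and Mnn9 are hard to tag there with 3×mCherry. That knowledge comes only from failed constructions, and other mutants need their own test.

**What would a failure mean?**

If the control also fails, she should troubleshoot the transformation. If only the candidate fails, and only in the mutant, another marker or tag is worth trying. She cannot call the combination lethal without dissecting tetrads.

**If tagging succeeds, do fewer puncta mean fewer compartments?**

They need not, because compartments holding less marker can escape detection. Most Golgi glycosyltransferases are reduced in Golgi purified from ecm9Δ, although only one purification approach shows this. She should compare total and punctate fluorescence between strains. Since these enzymes can fall together, she should claim a structural change only with support from a second cis marker that is not a glycosyltransferase.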